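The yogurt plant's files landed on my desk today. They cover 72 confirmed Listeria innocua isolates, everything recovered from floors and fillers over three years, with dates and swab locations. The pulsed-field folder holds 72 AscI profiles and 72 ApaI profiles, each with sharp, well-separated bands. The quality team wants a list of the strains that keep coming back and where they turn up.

With this species, I first ask whether combining the enzymes would cost me any isolates. That happens when a clone gives a good AscI pattern but no usable ApaI pattern, so that demanding both removes the whole clone, possibly a resident. Here, 72 isolates were recovered and all 72 have both profiles. Nothing is lost, and ordinary two-enzyme pulsotypes are appropriate.

1. I will fix the definition of persistence before looking at the clusters. A pulsotype must recur in this plant over a span of at least six months.
2. I will normalize the gels against their size standards, review the band assignments by eye and link each pair of lanes to its date and location.
3. For each enzyme, I will cluster with Dice similarity and UPGMA at 1.5% position tolerance. Dice similarity is twice the number of shared bands divided by the total number of bands in the two lanes.
4. Isolates indistinguishable with both enzymes will receive the same pulsotype. Those matching with only one will receive separate pulsotypes, with a note that they may be related. The counts should add up to 72.
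5. For every pulsotype, I will tabulate the isolate count, sampling dates, sites and interval between first and last recovery, then apply my threshold.
6. If an expensive decision, such as replacing a filler, depends on a particular match, I will request genome sequencing of early and late representatives for finer resolution.

The quality team will get the recurring pulsotypes mapped to their swab sites. I will explain that a strain brought in repeatedly can look like one that never left, so incoming materials and foot traffic deserve attention too. The existing gels are sufficient, and I can start clustering today.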